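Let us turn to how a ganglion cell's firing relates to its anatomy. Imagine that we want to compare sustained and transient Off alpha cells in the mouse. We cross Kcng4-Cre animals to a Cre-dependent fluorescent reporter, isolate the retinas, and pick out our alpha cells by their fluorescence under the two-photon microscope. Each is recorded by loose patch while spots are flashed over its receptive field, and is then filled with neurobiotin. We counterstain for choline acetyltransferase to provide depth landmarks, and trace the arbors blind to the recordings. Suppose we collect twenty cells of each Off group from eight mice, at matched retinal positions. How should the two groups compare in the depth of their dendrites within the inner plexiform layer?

Choline acetyltransferase staining marks two thin bands of starburst amacrine processes, giving us a local ruler that follows the warping of the tissue. The outer, Off band lies roughly a quarter of the way through the inner plexiform layer, measured from the inner nuclear layer. We express each arbor's depth relative to the two bands.

Could the Cre line slip non-alpha cells into our comparison? They would have to make up much of one group to shift its position, and our fills would expose them, because alpha cells have large somata, stout dendrites and wide arbors. The reporter only guides the electrode, and both Off groups are established types.

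We should therefore see two distinct depth profiles within the Off sublamina. Sustained Off alpha cells will stratify outside the Off cholinergic band, close to the inner nuclear layer. Transient Off alpha cells will stratify just inside that band, at roughly 30 to 40 percent depth. With twenty position-matched cells per group, traced blind, the separation should be clear.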